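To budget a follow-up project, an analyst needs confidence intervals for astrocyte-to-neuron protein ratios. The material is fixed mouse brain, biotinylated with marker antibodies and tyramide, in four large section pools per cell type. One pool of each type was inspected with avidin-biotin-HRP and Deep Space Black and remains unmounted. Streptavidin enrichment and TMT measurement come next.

Signal comes from captured biotinylated protein. Write its log abundance as y = group mean + δs + error, where s is 1 for stained pools and otherwise 0.

Biotin is covalently anchored, and hot SDS probably removes avidin, so expect δ ≈ 0. With replicate standard deviation σ, the 95% half-width is tσ√(2/n), giving 1.73σ for four pools and 2.27σ for three. Discarding stained pools thus widens intervals by about 30%.

Lyse all eight in 4% SDS at 99 °C for an hour. Because δ ≈ 0 has limited support, verify that stained pools cluster with their groups, fitting δ if they shift consistently.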